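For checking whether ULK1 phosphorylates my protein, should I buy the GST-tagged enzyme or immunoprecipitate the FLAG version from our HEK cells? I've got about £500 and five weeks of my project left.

Buy the GST-tagged enzyme. With five weeks left, having a kinase of known activity is worth the money, and it makes a cleaner first test because a FLAG pulldown can bring other kinases with it. A 5 to 10 µg vial usually costs a few hundred pounds, but confirm the delivery date and the total with dry ice shipping. Many commercial preparations are kinase domain fragments, which is fine for a first test. Choose one that runs well away from your protein, since ULK1 labels itself.

Start with 50 to 100 ng of kinase and 1 to 2 µg of purified substrate in 25 µl of 25 mM Tris pH 7.5, 10 mM magnesium chloride, 1 mM DTT and 100 µM ATP, with a few microcuries of gamma-labelled ATP. Sample after 10 and 30 minutes at 30 °C. Include kinase alone, substrate alone and myelin basic protein as a positive control, plus a reaction with 1 µM MRT68921 if you can borrow some. Aliquot the enzyme at first thaw and keep it at minus 80 °C.

If you aren't already set up for radioactivity, use a Phos-tag gel with a phosphatase control, or ATP-gamma-S followed by alkylation and a thiophosphate ester antibody. Price the detection before ordering, as it could take you over budget.

The FLAG route is better if delivery will exceed two weeks, the total is too high, or you suspect your protein needs full-length ULK1 and its partners for recruitment. Use roughly one 10 cm dish per condition, wash the beads three times in lysis buffer and twice in kinase buffer, and assay on the beads, with kinase-dead K46I alongside.

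I'd order now and keep the HEK cells growing as a fallback. Aim for a first result by the end of week two, leaving time either to repeat it or to try the full-length enzyme. If it's positive, include your FLAG version in the repeat, testing both enzymes on both substrates, since a GST fusion may label a protein that the untagged kinase doesn't. If time runs out, just report the result as phosphorylation by GST-ULK1, with tag independence untested.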